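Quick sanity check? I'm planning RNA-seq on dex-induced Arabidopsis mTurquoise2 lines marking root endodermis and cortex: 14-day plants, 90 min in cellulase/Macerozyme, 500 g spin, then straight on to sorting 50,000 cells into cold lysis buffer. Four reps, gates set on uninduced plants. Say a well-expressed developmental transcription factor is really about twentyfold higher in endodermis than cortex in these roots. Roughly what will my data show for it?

My first thought is whether digestion gives these cells time to lose their identity. Ninety minutes plus sorting is enough to induce wound and stress transcripts, but wholesale dedifferentiation generally takes a day or more in culture. An unusually stress-sensitive transcript could shift, yet erasing this contrast would require a twentyfold differential change between two identically treated populations. That seems unlikely for a typical developmental regulator.

Next I'd consider sort purity, because a little endodermis matters in the cortex sample. Assuming similar RNA content per cell, 2% cross-contamination each way turns 20:1 into about 19.6:1.4, or fourteenfold, and 5% gives about tenfold. I would need roughly 30% mixing to reduce it to twofold, which is implausible with specific reporters and sensible singlet gates.

I don't see material running short either. Fifty thousand cells should give roughly tens of nanograms of RNA or more, ample for a low-input library and a well-expressed gene.

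I'd expect clear, statistically convincing endodermal enrichment across your four replicates, roughly ten- to twentyfold (a log2 fold change of about 3.3–4.3), with low but nonzero counts in cortex.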